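Molecules of equal size tend to be counted as whichever one we expected. A fatty-acid-linked oligonucleotide drug travels through a sizing column in plasma's albumin-sized peak, so albumin gets credit for carrying it. Yet that peak can persist without albumin, possibly because a similarly sized protein binds the drug. Position cannot establish identity.

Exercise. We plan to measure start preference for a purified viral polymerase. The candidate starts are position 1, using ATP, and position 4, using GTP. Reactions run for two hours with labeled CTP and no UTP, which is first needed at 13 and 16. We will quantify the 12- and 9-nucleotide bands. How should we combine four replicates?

Solution. First ask what each replicate measures. The 12-nucleotide band is our peak, and upstream RNA our albumin. The overlooked occupant arises because omission stops can leak: RNA starting at 4 and halting at 16 is also 12 nucleotides long. Averaging would preserve the resulting overestimate of upstream use.

That band is an upper bound until its 5′ end is known. Pair each replicate with an otherwise identical reaction labeled only with γ-32P GTP, which marks downstream 5′ ends. Skip phosphatase and include an inactive-enzyme control. Use its long-to-short ratio to subtract read-through, allowing for each product's number of labeled phosphates, and then average the corrected shares. Without those reactions, report a range from zero to the apparent share.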